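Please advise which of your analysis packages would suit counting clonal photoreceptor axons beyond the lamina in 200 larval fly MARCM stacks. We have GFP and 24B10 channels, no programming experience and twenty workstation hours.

I don't supply software myself, but I'd use Fiji, which is free and needs no programming, with its Bio-Formats importer and Cell Counter plugin. Twenty hours allows only six minutes per stack, enough for guided manual counting but not for tracing.

First, check what your GFP labels. 24B10 stains all photoreceptors, and R7 and R8 normally pass through the lamina. With a general driver such as GMR-Gal4, your count therefore includes correctly targeted axons, and demonstrating overshoot would need an R2-R5 marker such as Ro-tau-lacZ. Confocal imaging also rarely resolves bundled axons, so report fibers or bundles.

With GMR-Gal4, expect GFP in Bolwig's nerve, the larval optic nerve, despite Tub-Gal80. Exclude it, or it adds one false projection per lobe. It is the bundle that crosses the eye disc without cell bodies there, follows the stalk and passes the lamina. Confirm its labeling with your driver in a clone-free larva of the full MARCM genotype.

I'd divide the time like this:

- Spend two hours on ten varied stacks, fixing your display settings and counting rule. A reasonable start is to count fibers positive in both channels, other than Bolwig's nerve, that cross a line 10 µm beyond the lamina plexus and can be followed through adjacent slices. Have a colleague code the filenames.

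- Allow fourteen hours for scoring, at about four minutes each. Open each stack as a composite, identify the nerve, locate the plexus using 24B10, and click each crossing once while scrolling through the slices, since projections merge fibers. Save the markers and record the larva, count and a measure of clone size, such as the GFP-positive fraction of the optic stalk, omitting the nerve.

- Keep four hours for difficult stacks, recounting twenty blind, and summarizing. Compare genotypes at similar clone sizes, treating each larva as one replicate.

If the pilot runs too slowly or the fibers merge, score each lobe as having none, few or many. Alternatively, measure background-subtracted GFP in the medulla relative to the lamina on summed projections with the nerve masked, which suits large clones better. Fiji's SNT plugin is useful for tracing a few ambiguous fibers, while Imaris is worthwhile only if your facility has a license and someone to set it up.

Fiji also runs on an ordinary laptop, so doing the pilot there will save your booked hours.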